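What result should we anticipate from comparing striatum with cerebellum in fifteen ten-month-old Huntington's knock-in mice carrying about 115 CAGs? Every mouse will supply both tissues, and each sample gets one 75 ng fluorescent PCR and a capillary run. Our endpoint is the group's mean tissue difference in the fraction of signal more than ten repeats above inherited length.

Unequal inherited lengths would be most people's first objection, but each mouse supplies both tissues. Reading each sample only one way is potentially more troubling, because a finding may hinge on whatever was never varied. A molar, for instance, can be larger than predicted by length and smaller by area. In long CAG traces, local peaks shift between PCRs, possibly because few templates amplify, so one reaction can't support an individual's peak table.

To mislead you, though, that variation would have to escape your error estimate. You are summing a broad region and averaging over fifteen mice, all amplified separately, so reaction noise is already in the scatter between animals. No claim rests on a particular bump.

Expect a clearly larger expanded fraction in striatum, as is usual in these mice. Keep one PCR per sample, and report the mean paired difference with its confidence interval.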